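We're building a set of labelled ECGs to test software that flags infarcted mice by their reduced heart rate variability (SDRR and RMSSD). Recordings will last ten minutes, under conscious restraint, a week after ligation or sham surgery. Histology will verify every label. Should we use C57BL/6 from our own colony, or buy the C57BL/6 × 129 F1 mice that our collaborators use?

Best answer: A missed ligation could ordinarily corrupt your labels, but histology takes care of that.

Your test depends on one class reading lower than the other. If normal subjects already sit at the low end, the classes overlap however accurately they're measured. Restrained C57BL/6 mice can be like that, probably because of strong sympathetic drive, with infarction scarcely reducing either index. You could end up rejecting sound software because the recordings contain no difference to find.

The hybrids can start three to four times higher and fall by 60–80%, finishing about where infarcted C57BL/6 mice do. I'd buy them, provided that their baseline holds up on your rig, since not every lab sees the same pattern. Record ten minutes from a few unoperated animals of each background, with the acclimatisation you intend to use, and confirm a severalfold advantage. Plan the dataset around a smaller fall than the one I quoted. Roughly half of infarcted hybrids may die, so order two females or 2.5 males for each infarcted survivor you need.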